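When does equal treatment make an unequal test?

Artificial membranes for electrical recording are spread across an oiled hole. A pretreatment containing silicone oil suits a pure lipid, but can leave a lipid-polymer blend leaky, possibly by disturbing the seal. Compare them with that oil alone, and you would reject a serviceable blend.

Maize lines are screened for resistance to fungal contamination at one customary temperature. A winner there can be no better than a susceptible line when it is hotter, probably because heat weakens the kernel's defences. The screen happens to show it at its best.

Each verdict depends on how well a shared setting suits the things compared.

**Exercise**

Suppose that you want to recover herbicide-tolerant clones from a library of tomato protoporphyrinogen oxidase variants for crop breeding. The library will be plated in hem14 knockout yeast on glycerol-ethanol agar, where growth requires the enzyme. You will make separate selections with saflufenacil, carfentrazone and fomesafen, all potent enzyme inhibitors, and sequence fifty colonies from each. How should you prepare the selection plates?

**Solution**

Three chemicals need not share a working range, so treat the medium as you would the oil or the temperature. If it weakens one herbicide, sensitive clones will survive and fill your sequencing run.

Acidity is known to matter here. Saflufenacil acts more strongly at pH 3, probably through uptake of its uncharged form, but carfentrazone acts more strongly at pH 6. The membranes can both use another oil, hexadecane, whereas these herbicides pull in opposite directions and call for separate plates.

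Make both media, acidifying after autoclaving and cooling. From 100 mM DMSO stocks, start with 5 mL of saflufenacil per liter at pH 3 and 1 mL of carfentrazone per liter at pH 6. These give 500 and 100 µM, as doses hundreds of times the enzyme IC50 may be necessary. Test twofold steps at both pH values on wild type, at the library's plating density, beside matched solvent controls. Select only where wild type barely grows. Fomesafen may never meet that standard, in which case colonies prove nothing and you need enzyme or plant assays.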